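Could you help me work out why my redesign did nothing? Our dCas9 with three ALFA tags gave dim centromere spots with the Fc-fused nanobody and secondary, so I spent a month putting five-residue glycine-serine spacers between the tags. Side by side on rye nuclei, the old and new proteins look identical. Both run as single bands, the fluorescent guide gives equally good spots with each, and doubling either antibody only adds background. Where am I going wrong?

My best bet is that you need more tags. With an Fc-fused nanobody and secondary, three adjacent ALFA tags are about as bright as one, and short spacers don't change that. Crowding may be why. Five residues add under 2 nm even fully stretched, whereas an Fc-fused nanobody is several times that size and each secondary is 10 to 15 nm across. The fusion also has two binding arms, so it may bridge neighbouring tags in both versions.

I'd rebuild with six tags at each terminus, keeping your spacers and detection. Signal rises almost in proportion from three tags to twelve, so this should be about twice as bright as three at each end and several times what you have now. Don't go to twelve at each end, which labels more weakly with more background, perhaps by impairing dCas9. Whether longer linkers help is uncertain, and a directly labelled nanobody is unlikely to get more out of three tags.

Confirm the gain on your rye nuclei with old and new proteins at equal molarity and a no-guide control. Measure background-subtracted antibody/guide ratios at fixed settings in 25 to 50 nuclei each. Check that the guide spots stay bright too, since the ratio can hide poor DNA binding.

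The next possibility is poor access to fixed centromeric chromatin, which would affect both proteins equally and wouldn't necessarily improve with more antibody. While you clone, try halving the fixation time and permeabilising with 0.5% Triton X-100 for ten minutes. A higher antibody/guide ratio would support that explanation.

A weak or mismatched secondary is also cheap to exclude. Check that it recognises the species and subclass of the Fc, and test it on a primary that you know works.

If you simply need bright centromeres, use either protein with an HRP secondary and tyramide. Quench endogenous peroxidase, develop for five to ten minutes, and include a no-guide slide, because background is amplified too. For counting alone, your fluorescent guide already does the job.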